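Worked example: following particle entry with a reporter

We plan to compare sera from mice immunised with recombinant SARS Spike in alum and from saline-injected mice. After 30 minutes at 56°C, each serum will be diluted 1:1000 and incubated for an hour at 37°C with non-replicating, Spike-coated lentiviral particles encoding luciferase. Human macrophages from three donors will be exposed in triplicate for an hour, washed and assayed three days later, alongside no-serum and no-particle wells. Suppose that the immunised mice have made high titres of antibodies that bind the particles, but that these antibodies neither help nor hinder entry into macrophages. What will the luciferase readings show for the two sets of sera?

Let's start with what makes the light. A particle has to enter a macrophage, reverse-transcribe its genome and express luciferase, so binding alone gives us no new enzyme. Macrophages have little ACE2 and restrict lentiviral transduction, which means we expect a low baseline in the no-serum wells. We have stipulated that the antibodies leave entry unchanged, so their high titre gives us no reason to move that baseline.

Now, we are adding whole serum, and the immunised mice received alum as well as Spike. Could something other than antibody raise the signal? Complement is the obvious candidate, but 30 minutes at 56°C disables its activation pathways. Some cytokines, lectins and acute-phase proteins may survive, so we should consider their dose. At 1:1000 we have 0.1% mouse serum, on the cells for just an hour before washing. A cytokine at an illustrative 100 pg/ml would fall to 0.1 pg/ml, and several mouse cytokines act poorly on human cells anyway. Ordinary serum components are present in both groups. To separate the groups, a factor would need to be strongly raised by immunisation, heat-stable and potent at that dilution, which is an unlikely combination.

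We might also wonder whether luciferase carried in the particle preparation could stick to cells with the antibodies and mimic entry. After washing and three days of culture, little of that short-lived enzyme should remain active, so it is unlikely to create a difference.

So we expect essentially the same readings with immune and saline-control sera, a ratio of about one, with both close to the no-serum wells. All three will probably be low, at or modestly above the no-particle background. Absolute values may differ among our three donors, but within each donor we should see no consistent effect of immunisation.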